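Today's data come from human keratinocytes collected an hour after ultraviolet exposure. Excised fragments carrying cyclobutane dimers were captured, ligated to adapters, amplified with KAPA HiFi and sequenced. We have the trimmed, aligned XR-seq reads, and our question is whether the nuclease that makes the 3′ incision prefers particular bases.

Before drawing a logo, ask whether each read really ends at the cut. A fragment that missed 3′ ligation can still amplify if the primer anneals to insert bases resembling the adapter's start. The trimmer deletes those bases. Your read aligns perfectly but stops three or more nucleotides early, and the deleted bases appear downstream, looking like nuclease preference.

So align with mismatches allowed and keep the main length range, about 22 to 30 nucleotides. Fetch the three reference bases beyond each 3′ end, on the read's strand. At each length, divide the fraction matching the adapter's first three bases by the product of those bases' background frequencies.

Enrichment that is strongest in short reads suggests mispriming. If you see it, discard matching reads at all lengths. A size cutoff won't suffice, because truncated and genuine lengths overlap. Exclude matching background sites too, or you will create an artificial depletion.

Finally, plot lone cytosine-to-thymine mismatches, which mark dimers. Any excess within three nucleotides of the 3′ end should have shrunk. Now draw your logo.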